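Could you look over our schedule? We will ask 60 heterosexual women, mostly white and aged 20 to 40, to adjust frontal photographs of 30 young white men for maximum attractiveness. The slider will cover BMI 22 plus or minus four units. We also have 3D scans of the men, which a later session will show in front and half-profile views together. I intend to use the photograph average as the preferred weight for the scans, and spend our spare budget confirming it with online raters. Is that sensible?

Spend the spare money on having your 60 women adjust the scans too. Women set faces like these about 1.4 units heavier in two-view 3D than in frontal photographs, which wipes out the slimming seen with photographs. Going online shifts the answer by roughly a tenth of that.

Give every woman all 30 men in both formats, randomizing which block comes first. Take her scan average minus her photograph average, then average across women. Test each format against 22 before combining anything.

Include a second slider centered elsewhere, say at 24. One hunch is that the angled view shows weight in a way that changes what women like. Another is that weight counts for less in a rendered face and settings just land around the middle. If the means chase the center, I'd be wary of calling them preferences.

If you need a number today, my opening bet is the photograph average plus 1.4. For the later session, try your own offset if it holds across ranges, and keep the photograph value if you find no gap.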